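**Qualifying parental stocks**

A quick look at the stock-center ceh-17 mutant of the worm C. elegans suggests that the gene is unnecessary for sleep around moulting, since the animals sleep roughly normal amounts. Outcrossing uncovers a deficit. Something else in the stock, possibly a mutation in fln-2, conceals it.

Any measurement on an established strain reflects everything that strain has inherited, including variants nobody chose.

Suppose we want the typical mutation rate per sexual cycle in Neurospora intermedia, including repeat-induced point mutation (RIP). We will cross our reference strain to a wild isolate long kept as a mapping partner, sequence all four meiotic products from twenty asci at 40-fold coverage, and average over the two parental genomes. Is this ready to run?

The average treats both stocks as normal for a process tested in neither, so a private defect would pass for a property of the species. The mapping partner corresponds to the worm stock, and the mutation count to total sleep. Here, though, lost machinery would lower the reading, and one inactive parent would roughly halve it.

This happens in N. crassa. The mapping isolate Mauriceville (FGSC2225) is largely RIP-deficient, probably through its mutant rid gene, and gains about 5 mutations per cycle instead of about 135, even with a proficient mate. For our N. intermedia stocks it is only a suspicion, so settle it first.

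1. Sequence rid in both parents.
2. Run a pilot cross, assigning mutations to parents by flanking polymorphisms.
3. Look in each genome for clustered C-to-T or G-to-A changes in repeats.
4. Average only if both are proficient. Otherwise, report the proficient rate unhalved and the deficient rate separately.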